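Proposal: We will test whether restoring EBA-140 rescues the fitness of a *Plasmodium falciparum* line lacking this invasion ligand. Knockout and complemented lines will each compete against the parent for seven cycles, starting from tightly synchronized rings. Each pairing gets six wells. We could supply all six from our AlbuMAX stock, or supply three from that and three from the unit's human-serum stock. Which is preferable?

Review: Mismatched starting stages could mimic a growth difference, but synchronization takes care of that. A rescue experiment also relies on its conditions exposing the original defect. Where the environment makes a gene nearly dispensable, broken and repaired versions look alike, however precisely they are compared.

AlbuMAX seems to be such an environment for EBA-140. The knockout's cost is marginal there and roughly nine times greater in serum, although the evidence is limited and the difference unexplained. Six AlbuMAX wells could leave you unable to tell successful complementation from failure.

Take the second option, and run the arms side by side. Make both from one base, with 0.5% AlbuMAX II or 10% compatible, non-immune serum. Grow all three lines separately in each for two cycles, then mix 1:1 and sample every cycle. Estimate costs within each medium. If rescue works, the complemented line should hold its share in serum while the knockout declines.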